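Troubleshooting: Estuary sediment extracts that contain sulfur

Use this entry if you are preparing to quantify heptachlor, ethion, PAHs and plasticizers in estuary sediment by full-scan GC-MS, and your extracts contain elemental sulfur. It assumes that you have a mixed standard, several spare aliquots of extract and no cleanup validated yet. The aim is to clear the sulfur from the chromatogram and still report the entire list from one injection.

Elemental sulfur builds up in oxygen-poor sediment and dissolves in the extraction solvent along with your analytes. Whatever you add to remove it also contacts those analytes, so the measured concentrations depend on the cleanup.

Because Method 3660B flags copper powder as a risk to some pesticides, it is tempting to go directly to tetrabutylammonium (TBA) sulfite. Try coarse copper first. In clean solvent, it leaves about 80–90% of heptachlor and ethion, even overnight in the refrigerator. Both cleanups typically recover 85–90% of a semivolatile, but the poorest tenth comes in below about 80% with copper and below about 50% with sulfite.

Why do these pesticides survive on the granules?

The reason isn't established. The coarse particle size may be responsible, or cold, clean solutions may simply be mild at any particle size. Follow the full procedure, since the essential parts are unknown.

1. Activate 10–40 mesh copper, 99.9% pure or better, with concentrated hydrochloric acid.
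2. Wash it three times with ultrapure water, three times with methanol and three times with dichloromethane.
3. Add it to the extract about half a teaspoon at a time, until a new portion no longer discolors.
4. Refrigerate overnight, and add more if you see further discoloration.

The recoveries above apply to 1 ng/µL standards in isooctane, so check your sediment before committing samples.

5. Spike three aliquots of sulfur-bearing extract at working levels, then clean them up alongside an unspiked aliquot.
6. Treat a blank too, since some phthalates and adipates give high blanks with either reagent.
7. Allow for matrix in the calibration, because an enhanced response can mask a loss.
8. Calculate percent recovery as 100 × (spiked result − unspiked result) ÷ amount added.
9. Verify that the sulfur peak at m/z 64 and 256 has disappeared.

If the sulfur is gone and recoveries meet your needs, stay with copper. If not, put a fresh aliquot through TBA sulfite and select the better method, weighing the lowest recoveries along with the median.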